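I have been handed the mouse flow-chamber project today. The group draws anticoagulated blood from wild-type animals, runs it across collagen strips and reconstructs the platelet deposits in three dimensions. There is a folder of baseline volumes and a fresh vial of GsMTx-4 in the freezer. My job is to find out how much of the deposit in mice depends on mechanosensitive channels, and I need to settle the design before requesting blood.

Most people would start with peptide versus vehicle. But in human platelets, 2.5 µM GsMTx-4 takes about 40% off the P2X1 calcium response, and P2X1 supports thrombus growth in blood. I could end up counting lost ATP signalling as mechanosensing.

I cannot assume those numbers carry over to mice. I will load washed mouse platelets with Fura-2, include external calcium and 0.32 U/mL apyrase, and stimulate with 10 µM α,β-methylene ATP. I need 1 µM NF449 to abolish that signal, and I will see what the peptide does to it.

If the block is complete, each blood sample gets four solvent-matched treatments: vehicle (C), 2.5 µM peptide (G), 1 µM NF449 (N) and both (NG). My main number will be 100 × (1 − NG/N), since P2X1 is silent in both terms. Beside it I will put 100 × (N − NG)/C, labelled as a share of untreated volume.

Without genetics, I can claim only a P2X1-independent, GsMTx-4-sensitive component, however likely Piezo1 seems.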